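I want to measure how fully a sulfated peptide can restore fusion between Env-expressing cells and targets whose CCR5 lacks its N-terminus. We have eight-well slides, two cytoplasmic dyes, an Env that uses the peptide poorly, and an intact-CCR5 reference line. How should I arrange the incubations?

You are comparing unlike receptors, and any common schedule will flatter whichever it suits better. RNA sequence assembly has this problem: gentle read trimming suits some programs but makes another miss many genes, probably because leftover errors trouble it more. A schedule built for intact CCR5 would likewise understate your rescue.

The particular difficulty is that truncated CCR5 appears to take hours to engage Env, and to need bound peptide meanwhile. Add 200 μM peptide as you mix the cells, since late addition forfeits the benefit. Hold for two hours at the warmest temperature that prevents fusion, about 27°C, giving only the intact reference 18°C. Then warm both to 37°C for two hours, leaving the peptide in, and image.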